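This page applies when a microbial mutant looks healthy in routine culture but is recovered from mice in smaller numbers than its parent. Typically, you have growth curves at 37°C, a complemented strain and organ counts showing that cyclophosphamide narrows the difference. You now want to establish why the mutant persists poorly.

Organ counts reflect growth at the animal's actual temperature, which nears 38°C nightly and can fall about 1°C under cyclophosphamide. A mutant that passes at 37°C may therefore fail only in untreated mice.

1. Culture all three strains in liquid and on agar at 36, 37, 38 and 39°C, plus their customary temperature, to bracket the host's range.

2. Verify central and edge wells to ±0.2°C, since small errors hide sharp thresholds.

3. Calculate mutant-to-parent growth rate ratios from at least three runs, because parents also slow. Map drops by half degrees and check complementation.

4. Follow core temperature day and night in both groups, starting before treatment, to learn which ratios apply.

5. Compute each group's parent-minus-mutant difference in mean log10 burden. This measures rescue without explaining it.

6. Repeat with treated mice warmed to control temperatures, or with confirmed, temperature-neutral immune depletion. Rescue lost on warming points to cooling, while retained rescue suggests immunity or other treatment effects. Thermal rescue is thinly documented, so test it before asserting it.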